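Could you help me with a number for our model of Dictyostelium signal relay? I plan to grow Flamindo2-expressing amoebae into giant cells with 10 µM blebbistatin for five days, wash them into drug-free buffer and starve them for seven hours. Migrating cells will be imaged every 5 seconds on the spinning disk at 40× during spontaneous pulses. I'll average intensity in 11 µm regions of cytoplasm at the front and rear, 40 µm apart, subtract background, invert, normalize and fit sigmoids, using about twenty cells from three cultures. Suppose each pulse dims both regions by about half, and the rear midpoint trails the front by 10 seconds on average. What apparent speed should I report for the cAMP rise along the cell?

I start with the arithmetic: 40 µm in 10 seconds is 4 µm/s. What I need to check is whether the lag could come from the measurement itself.

My first worry is sampling, since 10 seconds is only two frames. But a relay pulse rises over roughly 30 to 60 seconds, giving six to twelve points per sigmoid, so the midpoint can be located to a fraction of a frame. Both regions are captured in the same exposure. A cell moving at roughly 0.2 µm/s travels only 2 µm during the lag, which is small against 40 µm provided the regions follow it.

Next I wonder about the sensor. If Flamindo2 bottomed out at one end, that end's midpoint would come artificially early. It can dim about fourfold, though, so halving uses roughly two thirds of its range, and both ends dim equally. Any nonlinearity or binding delay should therefore shift the two midpoints similarly and largely cancel.

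Could diffusion erase such a gradient? With a rough cytoplasmic coefficient of 30 to 300 µm²/s, cAMP needs about 3 to 30 seconds to spread 40 µm. That is comparable to the lag, so a delay can survive while synthesis continues. The external wave, at roughly 3 to 8 µm/s, would also cross that distance in 5 to 13 seconds. The number is therefore plausible, although it cannot separate internal spread from sequential stimulation of the front and rear.

I would report an apparent front-to-rear speed of about 4 µm/s, or 240 µm/min, defined as the separation divided by the mean half-rise delay. I would derive its uncertainty from the delays, since averaging individual speeds overweights short lags. In the model, I would use it as the speed at which the cAMP rise appears along the cell, without treating it as a transport rate.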